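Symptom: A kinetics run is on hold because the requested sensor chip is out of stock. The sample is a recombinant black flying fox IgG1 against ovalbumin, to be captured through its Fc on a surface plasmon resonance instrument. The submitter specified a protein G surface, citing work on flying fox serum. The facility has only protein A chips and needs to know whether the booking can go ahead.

Most operators would wait for protein G, but that recommendation describes polyclonal serum, which may contain subclasses with different preferences. Choose the capture ligand from the sample's own subclass. Recombinant black flying fox IgG1 binds both proteins, so try protein A. For an unfamiliar Fc, align it with human IgG1 and try the ligand whose contact residues at the CH2–CH3 junction are largely conserved. The evidence comes from purification and does not guarantee stable capture, so inject the antibody alone and watch the baseline. Change surfaces if capture is weak or decays quickly.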